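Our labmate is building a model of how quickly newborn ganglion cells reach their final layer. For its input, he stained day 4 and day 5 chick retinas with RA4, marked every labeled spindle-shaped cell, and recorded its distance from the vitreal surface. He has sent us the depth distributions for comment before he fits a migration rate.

RA4 transiently marks precursors of all retinal neuron classes, as does neurofilament-M. Amacrine and horizontal precursors also move vitreally, so selecting spindle shapes would give him a rate blended from several cell types. He should stain fresh sections for Hu C/D, which shows migrating cells well, together with Prox1. He should then measure depths only for Hu-positive, Prox1-negative cells, wherever they lie, and fit those. If he adds day 6, he should also remove cells expressing choline acetyltransferase. These identities lack lineage confirmation, so he should check that the selected cells are AP2α-negative.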